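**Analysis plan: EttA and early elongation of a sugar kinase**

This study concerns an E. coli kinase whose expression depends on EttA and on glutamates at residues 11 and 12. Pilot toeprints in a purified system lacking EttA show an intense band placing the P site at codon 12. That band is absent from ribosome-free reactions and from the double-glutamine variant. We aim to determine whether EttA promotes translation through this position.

We will compare buffer with 5 µM active EttA on both templates, alongside initiation markers, ribosome-free controls and sequencing ladders. Capture with ATPase-deficient EttA-EQ2 is useful when a site leaves no toeprint without the factor, probably because ribosomes detach. Here the pilot already shows a motif-specific complex that stays on the mRNA, so the mutant is unnecessary. Clearance of the codon 12 band by active EttA will be read as rescue of a stable stall. Single substitutions in a reporter will then test which glutamate is responsible.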